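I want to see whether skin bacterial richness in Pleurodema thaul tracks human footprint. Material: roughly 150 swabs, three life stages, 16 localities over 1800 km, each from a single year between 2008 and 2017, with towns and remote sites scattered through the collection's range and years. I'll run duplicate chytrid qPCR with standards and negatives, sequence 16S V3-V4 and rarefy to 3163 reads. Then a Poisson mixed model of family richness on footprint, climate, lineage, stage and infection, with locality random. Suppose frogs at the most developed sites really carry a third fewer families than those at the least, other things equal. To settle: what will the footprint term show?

The readout counts families whose DNA appears among 3,163 reads, so it can respond to storage and collection year as well as to the living community. Older swabs might lose rare families or show more reagent contaminants. To imitate or cancel a one-third decline, however, that effect would have to be both large and aligned with footprint. Towns and remote sites are scattered across years and geography, and each locality has a single year, so year differences should mostly enter the locality random effect. With no real footprint effect, they would produce scatter around a slope near zero.

Limited depth could hide some loss. A family at 0.1% abundance is detected about 96% of the time, whereas one at 0.01% is detected about 27% of the time. Erasing the contrast would require the lost families to lie almost entirely in that very rare tail. Nothing given suggests this, and equal depth per frog with grouping at family level should retain much of the difference.

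Precision depends mainly on the 16 localities, since footprint is shared within each. As a rough illustration, residual locality variation of 15% with well-spread footprint values gives a standard error of about 0.12 to 0.16 for the log contrast between extremes, against a true effect of 0.41. Greater site variation or overlap with climate and lineage would widen the interval without systematically shifting the estimate. Extra-Poisson variation likewise mainly affects uncertainty and can be handled with a negative binomial model.

The footprint term should therefore be negative, corresponding to a richness ratio near 0.67 between the most and least developed sites. That is about −0.41 on the log scale across the full footprint range, or −0.41 divided by that range per unit. It will probably be distinguishable from zero, with a fairly broad interval.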